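To find which parts of an enzyme do the chemistry, microbiologists alter one amino acid and ask whether the enzyme still supports growth. With an enzyme that helps make the vitamin biotin, this can fail. Bacteria need so little that a nearly dead version, produced in bulk, keeps them thriving.

Biotechnologists get a similar surprise when they stain yeast colonies for a protein whose production is triggered by methanol. Prolific strains can look equally dark without the trigger, probably because slight production builds up until the stain can get no darker. In both tests, a fraction of normal activity passes for the whole.

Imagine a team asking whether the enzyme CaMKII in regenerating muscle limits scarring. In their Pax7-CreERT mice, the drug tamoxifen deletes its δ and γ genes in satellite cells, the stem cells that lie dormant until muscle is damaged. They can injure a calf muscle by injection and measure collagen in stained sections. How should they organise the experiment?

Everything hangs on a switched-off condition being truly empty, because a residue can go on doing the job. Here the counterpart of the crippled enzyme or the leaking yeast is protein made before the genes were cut out. If it sustains healing, scars will look ordinary, and the team may discard a correct idea.

No analogy can tell them how long that protein lasts. Early evidence indicates that dormant satellite cells can keep CaMKII for at least three months, so patience is an unreliable cure. Making the cells divide should work better, by sharing the old protein among many descendants. The team should give tamoxifen, injure the muscle once, and allow eight weeks of rebuilding, treating controls identically. They should next use an antibody test on muscle precursor cells from a separate group to confirm that the protein has gone. Then they can injure the same muscle again, and measure the scar that this second injury leaves.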